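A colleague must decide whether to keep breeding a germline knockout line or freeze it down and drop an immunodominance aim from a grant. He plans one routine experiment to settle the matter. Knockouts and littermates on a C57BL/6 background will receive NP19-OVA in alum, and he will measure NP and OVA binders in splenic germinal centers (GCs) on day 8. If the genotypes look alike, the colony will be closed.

This plan could close the colony even if the gene matters. NP19-OVA restricts OVA binders to less than about 2% of GC B cells, leaving little scope for a knockout to increase NP dominance. The imbalance probably reflects avidity, and concealed OVA epitopes may contribute. Germline Nr4a1 knockouts illustrate the risk: they look normal with NP19-OVA, yet exaggerate whichever specificity leads with lighter conjugates.

The essential revision is to use NP9-OVA and NP3-OVA. The former favors NP while preserving a sizeable OVA population, and the latter favors OVA.

He can buy these or incubate NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in pH 8.0 carbonate buffer) overnight at room temperature. Starting linker-to-OVA molar ratios of 1:1 and 5:1 may need increasing. After clearing free hapten, he should estimate loading as (A430/4230)/(A280/30590), a nominal figure that neglects NP absorbance at 280 nm. A few wild-type mice will show whether each lot recruits both populations.

Each genotype then needs a group for each conjugate, dosed intraperitoneally with 100 µg mixed 1:1 with alum. On day 8, he should prepare tetramers by holding singly biotinylated OVA and streptavidin-APC, at a 4.1:1 molar ratio, on ice for two hours. Splenocytes receive these at 1:100 to 1:200, alongside NP-PE at 1:200. His table should list GC size, both binding frequencies and their ratio for every animal.

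A knockout shift toward NP under NP9, paired with a shift toward OVA under NP3, would support the grant aim. A shift in one direction under both would make naive precursor counts the next task. Matching genotypes with both populations well represented would be a much sounder reason to drop the aim.

He should keep the colony until both arms have been read.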